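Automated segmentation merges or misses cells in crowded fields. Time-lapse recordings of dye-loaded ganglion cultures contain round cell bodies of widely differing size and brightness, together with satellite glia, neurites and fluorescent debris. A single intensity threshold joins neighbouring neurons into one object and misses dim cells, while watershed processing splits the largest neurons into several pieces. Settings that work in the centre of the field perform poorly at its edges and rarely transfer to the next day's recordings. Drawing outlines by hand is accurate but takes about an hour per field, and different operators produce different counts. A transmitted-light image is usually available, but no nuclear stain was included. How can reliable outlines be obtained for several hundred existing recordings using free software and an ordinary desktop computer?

Use Cellpose, a free, pretrained segmentation program, and fine-tune it on a few of your own fields. It recognises cell shape, so it copes well with touching neurons and uneven brightness, and it needs no nuclear stain. The cyto3 model runs on an ordinary desktop, while the newer Cellpose-SAM really needs a graphics card.

- Make one image per recording. Correct any drift in Fiji, then average the baseline frames and, separately, the high-potassium response if there is one. Averages are cleaner than maximum projections, which emphasise noise and debris.
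- Flatten the illumination by dividing each image by a heavily blurred copy, which should improve the edges. Use this version only for segmentation.
- Try fluorescence alone, then add transmitted light as a second channel if it aligns. Set the diameter to that of a typical neuron and start with the default thresholds. Lower the cell probability threshold if dim cells are missed, and increase the diameter if large ones split.
- Correct five to ten fields from different days in the Cellpose interface, retraining as you go. Outline every neuron, including those at the edges, and leave glia and debris unmarked so that the model learns to ignore them.
- Test on about five other fields, outlined by two people. Aim for the model to agree with them about as well as they agree with each other, checking small and large neurons separately.
- Freeze the settings, run the batch overnight and extract traces from the original intensities, shrinking each outline by a pixel or two to limit contamination from neighbours.

Save an outline overlay for every field, since failures take seconds to spot. Avoid selecting cells by their response to the test compound, which inflates the percentage responding.

If large neurons still split, run two diameter settings and combine the masks by size. StarDist, retrained on the same outlines, is a good fallback for round cell bodies.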